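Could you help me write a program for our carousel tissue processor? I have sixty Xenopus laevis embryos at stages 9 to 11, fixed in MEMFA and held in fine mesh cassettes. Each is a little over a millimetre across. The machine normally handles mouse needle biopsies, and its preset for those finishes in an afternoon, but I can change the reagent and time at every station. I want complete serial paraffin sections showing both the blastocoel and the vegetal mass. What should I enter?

A program chosen by specimen size would give these embryos too little xylene, and you could get sections with crumbled or missing vegetal centres. Although histologists are taught that long clearing makes tissue brittle, yolky early embryos are reported to cut better after a whole night of it. Packed yolk may release alcohol slowly and so keep wax out, though that explanation is untested.

After at least an hour in MEMFA, hold the cassettes in 70% ethanol for 24 hours. Then enter these stations:

1. Run absolute ethanol for one hour.
2. Run absolute isopropanol for one hour.
3. **Hold in pure xylene for 12–16 hours**, at room temperature.
4. Finish in paraffin at 65°C for one hour.

Starting at 4 pm with a 14-hour hold finishes at 9 am. Be there to embed, since the benefit is not established with longer in hot wax. Cut at 8–10 μm.

The advice rests on qualitative experience, so run one cassette of spares first and check for retained yolk and an unbroken blastocoel roof.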